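Cdh5-CreERT2 is meant to label the lining of mouse blood vessels. In placenta, I read, it also labels some trophoblast, the tissue bordering maternal blood, probably because that expresses Cdh5 too. Maternal spaces can then pass for fetal vessels.

Similarly, the biosensor Nb37 is supposed to report the signalling protein Gs, but also responds when the related Gq/11 is active, inflating the reading. Both labels cover more than their reputations suggest.

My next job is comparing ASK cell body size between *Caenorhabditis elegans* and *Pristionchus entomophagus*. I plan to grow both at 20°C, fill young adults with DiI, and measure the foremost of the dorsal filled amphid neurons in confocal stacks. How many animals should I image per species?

I too am letting a label name a cell on unfamiliar ground, where it may select others. DiI is my driver, and any unexpected filled neuron is my trophoblast. More animals would only sharpen a comparison between different cells.

In *P. pacificus*, the dorsal trio looks like the ASK, ADL, ASI of *C. elegans*, but is most likely ADF, ASK, ADL, the first bearing two cilia on a bulbous base. Uptake has probably changed while the pattern survived. For my species that is only a suspicion, so I need a pilot. I'll find ADL by its axon, which bypasses the amphid commissure, enters the nerve ring laterally and branches both ways. Then I'll check its anterior neighbour's axon and ending, and calculate sample size from the variance of the best-supported ASK.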